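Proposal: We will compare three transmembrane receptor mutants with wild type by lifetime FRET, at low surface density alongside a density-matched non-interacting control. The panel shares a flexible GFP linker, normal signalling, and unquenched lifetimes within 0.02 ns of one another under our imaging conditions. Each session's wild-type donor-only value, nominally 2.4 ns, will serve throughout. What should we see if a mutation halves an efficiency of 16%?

Review: Most readers will worry about chance encounters in a crowded membrane, but your low density and matched control cover that.

I looked harder at the use of one constant for several samples, since a wrongly fixed term pushes its error into the result. Forcing a pollutant uptake curve for plastic through zero, for example, inflates the fitted rate when there is an unmodelled early burst. The equivalent here would be a mutation that shifts the donor's baseline, which could erase or mimic the whole FRET effect.

That requires appreciably different baselines, and yours agree within 0.02 ns. This amounts to less than one percentage point of efficiency, against the eight you seek, so the shared reference is justified. Expect amplitude-weighted lifetimes near 2.02 ns for wild type and 2.21 ns for such a mutant. Proceed as proposed, and read that difference, at comparable acceptor expression, as reduced FRET.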